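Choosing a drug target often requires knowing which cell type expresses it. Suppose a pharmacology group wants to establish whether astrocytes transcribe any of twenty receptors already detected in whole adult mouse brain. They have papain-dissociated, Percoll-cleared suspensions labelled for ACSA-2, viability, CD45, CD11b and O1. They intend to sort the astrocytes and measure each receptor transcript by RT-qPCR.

Exclude the ACSA-2-intermediate population from the collection gate. After the usual viability, singlet and lineage exclusions, view intermediate and high events separately on forward versus side scatter, let the difference guide the cutoff, and sort the high cells alone. Accepting all positive events brings in RNA from neurons and endothelium, so their receptors could be wrongly assigned to astrocytes. The fragility of adult neurons offers no guarantee, because PCR also amplifies transcripts carried in debris. Before interpreting any receptor, confirm that Syt1 and Tie1 are very low in the sorted material.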